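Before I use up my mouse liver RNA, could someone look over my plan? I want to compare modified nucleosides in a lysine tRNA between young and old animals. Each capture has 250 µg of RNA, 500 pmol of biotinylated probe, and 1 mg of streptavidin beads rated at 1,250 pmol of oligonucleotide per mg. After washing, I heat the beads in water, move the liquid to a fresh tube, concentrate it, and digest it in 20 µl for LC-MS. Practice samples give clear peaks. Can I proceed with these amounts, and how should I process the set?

Yes, keep those amounts. Spare beads are a concern when RNA is digested directly on them in a small volume, where they may hinder the enzyme or hold back the product. You move the RNA to a fresh tube first, so your digest contains no pellet. Your capacity of 1,250 pmol for 500 pmol of probe is an ordinary margin for capture.

1. Assign young and old samples evenly to each processing batch. Use 250 µg of RNA, 500 pmol of probe and 1 mg of beads throughout.
2. Hybridize under the conditions that worked in practice, cool, and bind to the beads. Wash every sample the same number of times.
3. Heat in water as before. Put the tube on the magnet and transfer the liquid promptly, before the tRNA can anneal again. Clear any stray beads with a second pass on the magnet.
4. Check a little of the eluate on a denaturing gel for a band of tRNA size, and concentrate the remainder.
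5. Digest to nucleosides in 20 µl with your established nuclease and phosphatase mixture, holding enzyme amounts and time constant.
6. Add a fixed amount of internal standard and inject in random order, alongside calibration standards for the nucleosides of interest.
7. Convert peak areas to amounts. Divide each modified nucleoside by an unmodified one from the same digest, such as guanosine, to allow for differences in tRNA recovery. Compare these ratios between ages, treating each mouse as one replicate.

Carry an unrelated-probe capture and an enzyme-only blank through the run to reveal background. Inject a pooled digest at intervals to track instrument drift. With clear practice peaks, there is no reason to spend scarce liver RNA on trimming the bead amount.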